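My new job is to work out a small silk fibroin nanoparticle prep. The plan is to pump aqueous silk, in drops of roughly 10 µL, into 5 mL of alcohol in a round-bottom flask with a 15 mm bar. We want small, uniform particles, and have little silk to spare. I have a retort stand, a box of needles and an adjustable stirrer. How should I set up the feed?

The product will form while each drop is still dispersing, so whatever controls those first seconds is a process variable. That includes the landing. A drop eased onto a liquid probably hangs about at the top, and one that has gathered speed probably dives into the moving bulk.

If I mount the needle wherever it fits and tune only the stirrer, I'll be fixing that variable by accident. A low needle could push me towards very hard stirring, and with silk that can be costly: with a raised feed, at least, top speeds can lose about two-thirds of the yield available at gentle ones.

Height gives me a second control. For single drops in 70% ethanol, a 3.5 cm fall hastens mixing some five to eight times, compared with three to five for twice the speed. It works at 400–800 rpm but not at 200, so I can't optimise one setting and then the other.

I'll start at 1.75 cm above the surface and 400 rpm, as the centre of a grid covering 0–3.5 cm and 200–800 rpm. Since mine is a sustained feed, I'll remeasure mixing with indicator, four times at each of the nine points. Flow rate and needle bore stay fixed, because shear can start silk assembling. Then I'll keep the pair that best balances size, polydispersity and yield.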